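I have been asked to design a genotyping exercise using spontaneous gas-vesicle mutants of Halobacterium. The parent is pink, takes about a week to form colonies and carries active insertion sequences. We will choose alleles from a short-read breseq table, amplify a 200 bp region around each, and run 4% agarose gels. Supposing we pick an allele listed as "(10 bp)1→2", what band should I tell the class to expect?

To predict a band I need the full length of the allele, and all I will have is a reconstruction from small fragments. Fragments from inside a long, repeated piece don't reveal which copy they came from. That is probably how a new copy can drop out of a report while the little alteration beside it stays in.

Here the repeated pieces are insertion sequences, and the alteration is the target they duplicate, about 8–11 bp in Halobacterium. Ten falls within that range. If I promise 210 bp and set a brief extension, the class may get an empty lane and blame their pipetting.

So I should read this entry as a probable whole-element insertion, even though breseq names no element. The expected product is 200 bp plus the element plus 10 bp, typically about 0.7–2.2 kb and occasionally over 3 kb. A real tandem duplication remains possible, and would give 210 bp. Before writing the handout, I will amplify mutant and parent with unique flanking primers, allow extension for several kilobases, and size the products on a 1% gel.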